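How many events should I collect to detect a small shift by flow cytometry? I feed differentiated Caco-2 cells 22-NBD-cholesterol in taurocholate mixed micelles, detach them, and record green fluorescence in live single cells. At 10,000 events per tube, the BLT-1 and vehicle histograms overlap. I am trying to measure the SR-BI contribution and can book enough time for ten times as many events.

Fluorescence reports probe entry by any route, and NBD-cholesterol can enter these cells despite SR-BI inhibition. More events won't help. In lysates, expect BLT-1 to spare practically all NBD signal while removing over 60% of 21-methylpyrenyl-cholesterol signal.

Labs get differing results, so compare both probes yourself with 10 µM BLT-1 and vehicle, reading lysates at 330/400 nm for pyrene and 470/530 nm for NBD. Continue with the responder. Before keeping NBD as a passive control, test carriers, ezetimibe and knockdown, since high-dose ezetimibe (Caco-2) and SR-BI deletion (mouse macrophages) can diminish its uptake.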